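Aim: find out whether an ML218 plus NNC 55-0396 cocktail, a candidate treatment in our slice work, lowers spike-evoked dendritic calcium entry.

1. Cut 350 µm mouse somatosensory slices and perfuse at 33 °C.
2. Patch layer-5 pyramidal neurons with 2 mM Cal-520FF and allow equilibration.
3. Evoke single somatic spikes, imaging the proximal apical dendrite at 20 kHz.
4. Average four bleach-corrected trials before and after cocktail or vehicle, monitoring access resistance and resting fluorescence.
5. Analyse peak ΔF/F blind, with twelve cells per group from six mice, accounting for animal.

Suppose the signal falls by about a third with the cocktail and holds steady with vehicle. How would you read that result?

A smaller fluorescence transient can reflect reduced calcium entry, altered buffering or a deteriorating recording. Buffering deserves attention because 2 mM is a large indicator load. Cal-520FF has a dissociation constant of roughly 10 µM, giving an added buffer capacity of roughly 200, enough to reduce and prolong the free calcium transient. However, that load is the same before and after treatment once the dye has equilibrated. A single spike should leave it far from saturation, so peak ΔF/F should remain approximately proportional to the calcium entering.

Continued dye loading, channel rundown or photodamage could each shrink the signal over time. These should also affect vehicle cells, whose responses hold steady. Bleach correction and monitoring of access resistance and resting fluorescence further guard against drift or a shifting denominator. Imaging at 20 kHz gives few photons per frame, but it resolves the peak easily, and noise is unlikely to produce a consistent fall confined to treated cells.

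The remaining question is mechanism. Both compounds are used as T-type channel blockers, but selectivity depends on concentration, and NNC 55-0396 can affect other channels. The cocktail might also alter the spike waveform or its backpropagation. These possibilities would undermine a claim that T-type channels carry a third of the influx. The stated aim, though, is to learn whether the cocktail lowers spike-evoked entry, and a reduction through any of these routes would still count. Release from internal stores is unlikely to contribute much to the fast peak after one spike.

The result can be read with reasonable confidence as showing that the cocktail lowers single-spike calcium entry in the proximal apical dendrite by roughly a third under these conditions. The risk of an artefact appears low, and the experiment should go ahead as planned.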